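The point of BRAF's R509H mutation, I read, is to break up kinase dimers and so test whether a drug's effect needs them. It turns out to weaken binding of some of the drugs too, probably by shifting the kinase's conformation. A missing effect could just mean an emptier pocket.

My other reading concerns phospholipase D1. Swapping one serine for alanine should merely prevent phosphorylation, yet reportedly leaves the enzyme inactive even at rest, for no known reason. A dead enzyme can't respond to anything. I see no common mechanism, but there is a common error: the tool spoils something it was supposed to preserve, and flatters the hypothesis. With that in mind, I turn to the protocol on my desk.

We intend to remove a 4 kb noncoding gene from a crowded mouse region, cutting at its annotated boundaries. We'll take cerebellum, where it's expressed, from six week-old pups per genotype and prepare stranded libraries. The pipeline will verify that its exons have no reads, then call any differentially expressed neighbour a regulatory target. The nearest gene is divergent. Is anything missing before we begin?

What are we supposed to be preserving? For BRAF it was drug binding, and for the phospholipase resting activity. For us it's that surrounding transcripts still stop where they should. Our cut takes out any terminators on both strands, and annotated boundaries may leave real promoters behind. A mutant-only RNA could then invade even the divergent gene, padding its count, or run against another neighbour and possibly lower it. The evidence is slim, but our pipeline would call either one a target.

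Unlike the enzymologist, I needn't build a second mutant to check, because the planned reads will do. I'll add strand-by-strand coverage plots through both flanking genes for both genotypes. In wild type I'll look for upstream starts and short antisense RNAs, especially at CpG islands. In mutants I'll follow these across the junction and assemble reads de novo to see whether they join a neighbour. If RT-PCR on that strand confirms a join, I'll claim only an allele effect, and propose putting back a terminator to test the cause.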